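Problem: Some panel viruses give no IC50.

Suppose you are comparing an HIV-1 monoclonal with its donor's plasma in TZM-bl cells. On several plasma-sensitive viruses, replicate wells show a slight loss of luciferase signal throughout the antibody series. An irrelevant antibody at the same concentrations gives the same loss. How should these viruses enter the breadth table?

A missing IC50 conceals neutralization when inhibition plateaus below 50% while standing clearly above an irrelevant antibody. That pattern justifies scoring at 20% inhibition. Here the irrelevant antibody lowers the signal just as much, so the dip is assay background, even if it touches 20%. Lowering the cutoff would only add false positives. The plasma's activity against these viruses does not show that this particular monoclonal acts on them. Enter each IC50 as greater than the highest concentration tested, mark the viruses resistant, and calculate breadth as usual.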